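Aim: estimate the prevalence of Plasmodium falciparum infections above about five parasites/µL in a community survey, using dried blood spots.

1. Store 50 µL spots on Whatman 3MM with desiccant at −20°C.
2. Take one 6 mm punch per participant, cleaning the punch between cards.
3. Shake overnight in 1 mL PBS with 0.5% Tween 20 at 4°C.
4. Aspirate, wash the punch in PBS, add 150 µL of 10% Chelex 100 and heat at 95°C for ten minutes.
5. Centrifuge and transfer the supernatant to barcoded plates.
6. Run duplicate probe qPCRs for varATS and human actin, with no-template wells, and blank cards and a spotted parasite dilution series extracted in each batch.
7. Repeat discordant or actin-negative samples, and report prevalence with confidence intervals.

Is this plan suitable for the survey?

My first question is whether enough parasite DNA reaches each well. A 6 mm punch holds roughly 10 µL of blood, or about fifty parasites at the target density. Assuming around 5 µL of the 150 µL extract goes into a reaction, that gives one or two genome equivalents before losses. This would be marginal for a single-copy gene, but varATS has dozens of copies per genome, which disperse as the DNA fragments. Even with incomplete recovery, several targets should reach most wells, and the spotted dilution series tests this through the whole procedure.

Next I wonder what could hide a true infection. The overnight soak might lose some DNA, but it mainly removes haemoglobin while most DNA stays with the paper. Residual haem or transferred Chelex could inhibit amplification, which the wash and centrifugation address. Human actin is abundant enough to remain positive despite modest losses, so it chiefly flags gross failure. However, the low-density standards provide the sensitivity check that actin cannot, and dry, frozen storage should limit degradation.

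Could an uninfected participant appear positive? The probe makes signal from primer dimers or human DNA unlikely. Carryover from a heavily infected card is more plausible, but the punch is cleaned, blank cards monitor processing, and no-template wells monitor the reagents. Gametocytes and recently cleared parasites can also contribute DNA, which is an ordinary feature of PCR prevalence and does not undermine a community survey.

Finally, detection will not stop sharply at five parasites per microlitre, so some lighter infections will amplify. The dilution series lets me relate those signals to approximate density, and repeating discordant samples helps near the limit. That precision suits a threshold that is itself approximate.

I am fairly confident that the plan is suitable. The remaining risk is some misclassification close to the threshold, and the existing controls should reveal any substantial loss of sensitivity or contamination. I would go ahead as planned.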